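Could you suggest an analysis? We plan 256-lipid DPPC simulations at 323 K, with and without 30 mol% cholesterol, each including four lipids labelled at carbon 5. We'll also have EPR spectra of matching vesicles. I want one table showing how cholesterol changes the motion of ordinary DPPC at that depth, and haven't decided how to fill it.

You'll be observing one species and describing another, and "motion" covers both reach and pace. A marker may share its neighbours' reach without sharing their pace, and neither quantity dictates the other.

Filling the table from EPR would probably exaggerate the slowing of DPPC. In fluid-phase simulations, cholesterol can order this segment strongly with little change in its effective time, while the nitroxide takes twice as long. That is unexplained, and not every lab finds it, so verify it.

Give order and time their own columns, for host and probe alike. Use normalised cross products as axes, from the two C–H bonds and the two N–C bonds respectively. Fit each P2 autocorrelation to (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S², and report S and wτ1 + (1 − w)τ2. Don't calculate time from S using a cone with fixed diffusion, which would impose a speed-up.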